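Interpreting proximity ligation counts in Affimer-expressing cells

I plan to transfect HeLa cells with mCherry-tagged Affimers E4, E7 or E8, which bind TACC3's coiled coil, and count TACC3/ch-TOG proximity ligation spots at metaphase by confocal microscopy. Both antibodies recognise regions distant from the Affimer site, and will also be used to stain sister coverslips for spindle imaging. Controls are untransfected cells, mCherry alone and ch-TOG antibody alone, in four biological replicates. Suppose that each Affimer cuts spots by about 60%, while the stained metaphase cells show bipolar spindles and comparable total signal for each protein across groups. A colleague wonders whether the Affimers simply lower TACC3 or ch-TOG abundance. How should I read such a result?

Proximity ligation counts track association only if both proteins remain present, their epitopes stay accessible, and comparable cells are scored. Lower abundance could certainly reduce spots, but a 60% fall would require roughly a halving of one protein or substantial losses of both. Staining with the same antibodies in metaphase cells should readily reveal that, and the total signals are comparable.

A bound Affimer could also hinder antibody binding. Here the epitopes are distant from its site, and the preserved staining shows that they remain accessible. Bipolar spindles likewise argue against gross spindle collapse as the cause.

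The assay also relies on proximity reflecting binding, whereas proteins crowded on a spindle can lie within a few tens of nanometres without touching. Such neighbours may contribute residual spots, and displacement of ch-TOG from the spindle would be an expected consequence of blocking its binding to TACC3.

The result should therefore be read as all three Affimers reducing TACC3–ch-TOG association at metaphase, consistent with disruption of their interaction. The colleague's abundance explanation is not supported by the sister coverslips. The 60% describes the loss of proximity signal and should not be taken as the exact fraction of complexes broken.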